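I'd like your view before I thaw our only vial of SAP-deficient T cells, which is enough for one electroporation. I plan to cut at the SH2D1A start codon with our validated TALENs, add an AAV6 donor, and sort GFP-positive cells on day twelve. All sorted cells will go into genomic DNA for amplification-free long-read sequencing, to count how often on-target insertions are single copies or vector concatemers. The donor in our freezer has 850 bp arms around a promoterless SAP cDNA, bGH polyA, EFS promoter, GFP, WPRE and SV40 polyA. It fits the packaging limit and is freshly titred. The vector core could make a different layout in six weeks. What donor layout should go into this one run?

Your cassette and arms come to roughly 4 kb, so a single insertion can be read from one genomic flank to the other in a fragment of 6 to 8 kb. Each extra vector copy adds about 4 kb. Long arrays will be spanned less often than single copies, but that follows from DNA breakage and would affect any layout of similar size.

The obvious worry is EFS, which can drive GFP from unintegrated vector. If the cells double every day or two, twelve days should dilute episomes some fiftyfold or more. Some will persist, and off-target insertions will glow too. That would matter if GFP were your measure of targeting, but you will count reads anchored in genomic sequence beyond the arms. Those contaminants mostly cost you sequencing capacity.

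A promoterless reporter would give a purer sort, but GFP would then depend on the native promoter and a correct upstream junction. You could lose dim cells and some of the irregular insertions you want to count. With EFS, the main bias is that extra copies may be brighter, which a generous gate largely handles.

The two polyA signals differ, so they offer little repeated sequence for recombination, and WPRE is too short to affect read spanning much. Yield is the tighter constraint. A million cells give about 6 micrograms of DNA, with one target per cell if they are male, so you will need locus enrichment, such as Cas9 capture, to get hundreds of informative reads. A new donor would not change that.

I would use the freezer donor as it is, and I am fairly confident that waiting six weeks would gain you nothing for this question. Before thawing, check on its map that the junction between the left arm and cDNA does not recreate the full TALEN target, since recutting could alter the outcomes you count. At the sort, take all GFP-positive cells, including dim ones, so that you do not favour concatemers.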